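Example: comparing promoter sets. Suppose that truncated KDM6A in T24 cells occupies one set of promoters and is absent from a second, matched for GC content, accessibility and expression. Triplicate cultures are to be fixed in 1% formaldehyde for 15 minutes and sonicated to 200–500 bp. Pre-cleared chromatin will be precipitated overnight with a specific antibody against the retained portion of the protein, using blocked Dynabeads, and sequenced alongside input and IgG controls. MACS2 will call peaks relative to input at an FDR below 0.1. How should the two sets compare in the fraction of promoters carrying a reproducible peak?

Let's start with whether anything runs out, using rough numbers. We'll assume ten million cells, each with a thousand to ten thousand copies of truncated KDM6A, giving 10^10 to 10^11 molecules. A few micrograms of antibody supplies about 10^13, so we have at least a hundredfold excess, and overnight is ample for binding. The antibody recognises the retained portion, so the truncation doesn't remove its target.

Next we ask whether fixation captures enough. KDM6A is recruited largely through other proteins, so formaldehyde will trap it less efficiently than a histone. But we have about twenty million copies of each promoter, and even 0.1% recovery leaves twenty thousand before library losses. With 30 million reads across three billion bases, background is about five fragments per 500 bp. Fivefold enrichment gives about 25, which is readily called, whereas twofold gives ten, which usually isn't. Inefficient crosslinking should therefore cost us the weaker sites, but it would have to push nearly all of them down to background to erase the contrast.

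Could the peaks instead be artifacts of sequencing or calling? Open, GC-rich, highly expressed promoters can accumulate reads nonspecifically. However, our sets are matched on exactly those properties, input accounts for much of the shearing and copy-number bias, and IgG reveals sticky regions. An FDR of 0.1 allows nominally a tenth of all calls to be false, which is different from a tenth of empty promoters being called, and random errors seldom recur across cultures. To mislead us, artifacts would have to swamp both sets or strongly favour one, and neither is likely here.

We should therefore see reproducible peaks at a clearly higher fraction of the occupied promoters. That fraction will probably fall short of 100% because weak sites are missed, while the unoccupied set should show only a low background rate.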